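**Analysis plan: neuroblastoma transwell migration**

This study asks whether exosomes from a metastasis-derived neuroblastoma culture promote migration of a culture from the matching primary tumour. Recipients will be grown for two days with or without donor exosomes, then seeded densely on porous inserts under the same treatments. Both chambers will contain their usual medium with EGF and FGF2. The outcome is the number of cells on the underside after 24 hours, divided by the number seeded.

**Rationale.** Endogenous exosomes and growth factors could saturate migration and conceal donor activity. We will therefore include secretion suppression and add-back from the outset.

**Prerequisite.** We will titrate GW4869, initially at 10–20 µM, and proceed only with a dose that lowers vesicle release per cell while preserving viability over the entire exposure.

**Arms.** Recipients will receive vehicle plus liposomes (A), vehicle plus exosomes (B), GW4869 plus liposomes (C), or GW4869 plus exosomes (D). DMSO will be matched and inhibition maintained throughout. Exosomes from untreated donors will be given at 10 µg/mL of protein, initially and at transfer.

**Contrasts.** The primary estimate is rescue, D − C. Secondary estimates are addition, B − A, and inhibition, A − C. We will test (D − C) − (B − A) across independent experiments and report (D − C)/(A − C) only if inhibition is clear.

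**Interpretation.** Rescue alone will indicate activity under reduced secretion, without establishing donor specificity. Inhibition without rescue will prompt RAB27A knockdown, since GW4869 alters ceramide metabolism. Because saturation is unproven, we will also explore reduced growth factors.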